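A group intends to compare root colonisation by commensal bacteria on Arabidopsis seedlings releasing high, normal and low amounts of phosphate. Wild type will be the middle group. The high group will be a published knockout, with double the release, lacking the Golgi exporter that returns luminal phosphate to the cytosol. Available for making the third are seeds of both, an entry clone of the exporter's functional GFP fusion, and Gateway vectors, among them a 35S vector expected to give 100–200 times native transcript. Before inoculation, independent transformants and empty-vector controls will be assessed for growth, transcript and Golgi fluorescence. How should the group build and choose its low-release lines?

Losing the exporter doubles release, presumably because phosphate left in the Golgi lumen is secreted. It is tempting to run that backwards, put the fusion under 35S and keep the healthy lines with the most transcript and brightest Golgi. But the knockout only shows that the exporter is needed for normal retrieval. If the native amount already recovers most of the available phosphate, extra copies will achieve little.

A line could pass every planned assessment and still release as much phosphate as wild type, or more. At 100 to 200 times native transcript, a membrane protein may saturate its retention machinery and spill into the endoplasmic reticulum or plasma membrane, or disturb Golgi function itself. Its effect on phosphate there would depend on its coupling and the local gradients, so the direction cannot be assumed. Bright Golgi puncta would not exclude a thinly spread surface pool, and normal growth on phosphate-rich medium could conceal a leak. Choosing the strongest expressers would favour exactly these problems, and the colonisation experiment would then have a mislabelled low group.

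The other concerns are better covered. The fusion is known to function, independent transformants address insertion effects, and empty-vector lines account for transformation and selection. Using the knockout as host would demonstrate complementation, but the transgene would have to undo a doubling before achieving any reduction, so wild type is the better starting point.

I would transform wild type with the fusion, keeping a deliberately broad expression range, including the weakest 35S lines and a moderate promoter if your vectors include one. Then make measured phosphate release the deciding test, per unit root mass, in sterile seedlings under the medium and age intended for inoculation, alongside wild type, empty vector and knockout.

Take forward two or three independent, normally growing lines that reproducibly release less than wild type, preferring the lowest expression that achieves it. If none does, this construct has not supplied a low group, and you should run the colonisation comparison with normal and high release only.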